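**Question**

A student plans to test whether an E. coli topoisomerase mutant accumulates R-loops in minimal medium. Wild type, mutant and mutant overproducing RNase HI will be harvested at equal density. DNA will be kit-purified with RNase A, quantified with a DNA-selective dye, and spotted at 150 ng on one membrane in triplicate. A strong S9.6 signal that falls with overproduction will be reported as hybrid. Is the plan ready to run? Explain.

**Model answer**

Unequal loading is the obvious worry, but every spot receives the same measured mass of DNA.

The weaker point is that all binding by one antibody is assigned to one substance. If a second substance binds, the estimate runs high, and if that substance changes with treatment, even the trend is unreliable. Thus an inhibitor of HIV assembly can increase viral protein in culture fluid while particle release collapses, probably because the assay also detects unassembled protein.

S9.6 likewise recognises double-stranded RNA, which RNase A, preferring single strands, can spare. Hybrids would be overestimated, and might be claimed where there is little accumulation.

The rescue control offers no protection. In these bacteria the RNA signal can itself be highest in the mutant and lower with extra RNase HI, so the predicted pattern fits hybrid, RNA or both. The plan therefore needs amending. Two aliquots of each preparation, about 300 ng apiece, should receive roughly 2 units of RNase III, and one should also receive RNase H. After three hours at 37°C, extraction and precipitation, half of each is spotted. Provided that the double digest is nearly blank, the signal lost to RNase H is reported as hybrid.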